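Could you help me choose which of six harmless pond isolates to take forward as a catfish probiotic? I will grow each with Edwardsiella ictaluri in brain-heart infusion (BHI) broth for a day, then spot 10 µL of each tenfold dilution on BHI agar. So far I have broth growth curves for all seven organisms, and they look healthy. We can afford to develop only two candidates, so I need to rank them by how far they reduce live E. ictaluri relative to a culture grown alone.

Put catalase in every counting plate before you rank anything. On ordinary BHI agar, E. ictaluri can form patches instead of colonies, probably because peroxide stops lone cells from growing. A catalase-positive candidate could rescue those cells on the plate, hiding its own inhibitory effect and dropping down your ranking.

Cool autoclaved agar to 45–50 °C and add fresh, filter-sterilized bovine liver catalase to 100 U/mL. Keep the plates cold and dark. This remedy rests on experience with one strain, so first spot a pure dilution series with and without it.

Plate each candidate alone to check that you can distinguish it. Any selective agar you need should also contain catalase, with recovery judged against nonselective catalase agar, since plain BHI may fail too.

Spot at least three cultures per condition on one batch. Incubate at 30 °C, read the next day, and recheck at 48 hours. Once counts are stable, calculate CFU/mL as mean separate colonies × dilution factor ÷ 0.01. Rank candidates by mean log10 control count minus mean log10 co-culture count.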